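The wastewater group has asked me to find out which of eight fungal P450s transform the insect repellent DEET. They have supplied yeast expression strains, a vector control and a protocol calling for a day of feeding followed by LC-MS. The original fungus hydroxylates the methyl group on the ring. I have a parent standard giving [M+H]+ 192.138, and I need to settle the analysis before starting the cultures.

My first question is what that initial product could become over a day. It is a primary benzylic alcohol, so the P450 or the host might oxidize it further. Yeast can reduce an aldehyde back again, but anything reaching the acid effectively stays there. If I monitor only the fungal metabolite, an active strain could look blank.

1. I'll establish the starting mass. DEET has no ester to lose, so I can calculate directly from the parent.

2. I'll add 15.995, 13.979 and 29.974, giving about m/z 208.133 for the alcohol, 206.117 for the aldehyde and 222.112 for the acid. This is the essential change. I have no firm basis for predicting whether alcohol or acid will dominate here, so both remain candidates. Full scans will also cover other routes.

3. I'll analyze medium from replicate cultures and inspect small peaks. An acid assignment must exceed the DEET-fed vector control and be supported by fragmentation or a standard.

4. I'll collect extra samples at 1, 3 and 6 hours to look for alcohol that later disappears. I'll also feed the alcohol to the vector strain. Acid appearing there would show that yeast can complete the oxidation.

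5. I'll check each enzyme with an easier substrate, where one is known. Success shows that it functions, although its DEET result could still be falsely negative.

6. I'll retest culture negatives in microsomes with NADPH, and put any enzyme previously dismissed in microsomes through cells. Neither assay catches everything. If they disagree, I'll match doses and measure uptake.

In my report, P450-dependent acid will count as support for the initial methyl hydroxylation. It won't establish that the P450 performs every step, or that the fungus mainly makes acid. If the group wants specific activities, I'll need microsomes with quantified P450.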